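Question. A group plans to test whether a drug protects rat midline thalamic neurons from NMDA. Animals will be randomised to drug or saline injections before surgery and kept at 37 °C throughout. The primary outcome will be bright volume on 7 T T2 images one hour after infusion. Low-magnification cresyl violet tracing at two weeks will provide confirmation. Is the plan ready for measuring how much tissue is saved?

Model answer. Both outcomes depend on how tissue responds to injury, whereas the claim concerns which cells survive. A treatment can alter such a response without saving any cells, so even two agreeing readouts may mislead.

Here the scan mainly shows oedema, and the stain includes glia. A drug that reduced swelling and gliosis might appear protective on both, despite unchanged neuronal loss.

The plan therefore needs revising. One-hour brightness can be clear, already at its peak and nearly absent with vehicle, which makes it useful for recognising successful infusions. But it averages about fivefold the final lesion, with no dependable conversion. Low-power cresyl violet can miss about half the damage, and more at long survival. Findings vary between laboratories, so the group should check both against NeuN in a pilot.

The primary outcome should be neuron-free volume on NeuN, traced on every fourth 40 µm section from a random start. Treated rats must not be excluded for faint scans, since those could reflect the very protection being tested.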